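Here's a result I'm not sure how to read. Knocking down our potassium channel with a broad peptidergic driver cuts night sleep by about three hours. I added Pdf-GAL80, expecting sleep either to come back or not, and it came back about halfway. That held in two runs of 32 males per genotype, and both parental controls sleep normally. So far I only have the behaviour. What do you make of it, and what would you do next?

My best bet is that the channel is needed in both PDF neurons and other peptidergic cells, which is quite plausible with a broad driver. The main alternative is that Pdf-GAL80 only partly blocks the driver, so the whole effect could still come from PDF neurons. Behaviour alone can't separate these.

I would first put UAS-GFP into the driver with and without Pdf-GAL80, and stain about ten brains each for GFP and PDF. Score the small and large LNvs separately at identical settings, since the large cells promote arousal and are strongly labelled by drivers such as c929. If GFP persists, add a second copy of Pdf-GAL80 and see whether sleep recovers further.

Meanwhile, cross the RNAi to Pdf-GAL4. Losing roughly 90 minutes would support a shared contribution, while losing the full three hours would point towards incomplete suppression. No effect is harder to read, as that driver may be weaker. Include Pdf-GAL80 without the knockdown, in a matched background, to check that it doesn't increase sleep itself, and test the rescued flies directly against both knockdown and controls.

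If suppression is clean, confirm with a second RNAi and screen narrower drivers, starting with DH44 and other pars intercerebralis cells. Also split your existing data into early and late night, because rescue confined to one period would suggest separate cell groups.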